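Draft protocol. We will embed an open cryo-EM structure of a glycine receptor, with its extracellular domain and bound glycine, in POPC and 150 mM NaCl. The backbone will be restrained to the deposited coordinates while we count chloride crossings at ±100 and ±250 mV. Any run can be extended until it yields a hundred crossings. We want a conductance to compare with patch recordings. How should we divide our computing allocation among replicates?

Comments. Counting noise would be the usual concern, but extendable runs take care of that.

More important, every replicate inherits one fixed shape for the whole conduction path, although only one stretch has been judged open. Flow through passages in series is governed largely by the most resistant, and a passage held too narrow stays narrow in every repeat. Replication then tightens the error bars around a wrong value.

Here the upstream passages are the apical opening and the lateral fenestrations between extracellular subunits. If these are too compact, chloride will be slow to reach the pore from outside, and you could mistake the shortfall for rectification. In a related cation channel, this artifact cuts inward current severalfold. For your receptor it is a suspicion, and since entering chloride carries outward current, the weakened polarity may be reversed.

An open pore does not guarantee open entrances, so budget for relaxation before buying more voltage replicates:

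1. Release the backbone gradually, then run about four 1 µs replicates without backbone restraints or voltage, keeping glycine weakly tethered.
2. Discard frames from before the domain RMSDs and opening radii plateau.
3. Before seeing any currents, choose at least two snapshots with hydrated pores and representative fenestrations.
4. Restrain each backbone to its own snapshot at 5 kcal/mol/Å², and run at least three 150 ns replicates per voltage.
5. Fit inward and outward slopes separately, and compare both with the recordings and with a deposited-structure control.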